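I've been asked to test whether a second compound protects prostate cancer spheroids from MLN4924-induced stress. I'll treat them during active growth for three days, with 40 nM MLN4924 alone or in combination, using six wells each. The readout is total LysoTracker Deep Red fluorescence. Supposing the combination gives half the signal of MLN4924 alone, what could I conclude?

I'd be inferring the state of the parts from a measurement of the whole. Such measurements also depend on the object's size and construction, so a difference can be pinned on the wrong property. I'm reminded of heat-set legume gels that seem to have weak protein networks when squeezed, probably because they are riddled with air pockets.

My hidden variable is how much live spheroid remains. If the combination blocks more growth or kills more cells, it will give less light, and I could announce protection for a compound that does extra harm.

Over this timescale, total Deep Red reports viable outer tissue and drops along with ATP. A halved signal would thus point first to less living tissue, though the new compound might affect lysosomes directly. I'll check ATP in the same wells and include a caspase-3/7 probe from the start. If ATP falls too, I'll read small, intact spheroids of normal mean brightness as probably arrested, and dim, caspase-positive ones as dying.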